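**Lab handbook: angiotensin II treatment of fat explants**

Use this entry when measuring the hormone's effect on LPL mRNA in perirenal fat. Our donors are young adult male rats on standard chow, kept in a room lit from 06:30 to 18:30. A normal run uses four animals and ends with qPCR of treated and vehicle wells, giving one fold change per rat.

1. **Start euthanasia at 12:30, six hours after lights-on.** Even fed rats can give unresponsive fat at lights-on or mid-dark, probably because phospholipase C β4 (PLCβ4), which carries the inhibitory signal, is low. Decline mid-morning slots, which are untested.
2. Take the remaining rats shortly afterward and log each time. Running late is safer than starting early, because PLCβ4 stays high until lights-off.
3. Provide chow and water throughout, including in transport cages, because fasting depletes PLCβ4.
4. Keep inguinal fat out of the preparation, since its LPL moves in the opposite direction.
5. After a fixed preincubation, give each rat's explants vehicle or 1 µM hormone for 18 hours, so every animal is its own control. This reference dose is far above physiological levels.
6. Freeze spare fat at dissection so that you can check PLCβ4 protein if nothing changes.
7. Before a new series, compare 06:30 with 12:30 collections, because the schedule has only modest support. Calculate ΔΔCt as treated minus vehicle values of (LPL Ct − reference Ct), and compare it directly between times.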